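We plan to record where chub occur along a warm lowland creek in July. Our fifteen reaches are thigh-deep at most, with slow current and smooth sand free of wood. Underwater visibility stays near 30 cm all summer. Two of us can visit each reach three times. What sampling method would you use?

Snags are the usual worry when sampling a lowland creek, but your clean sand removes it.

Choosing a method for mobile fish in hazy water does raise another issue: abandoning observation for capture can cost detections if capture is also impaired. In streams with about a metre of visibility or more, snorkelers often find chub that a seine misses, perhaps because the fish evade it. That advantage requires being able to see and identify them, however. At 30 cm you are far below the working limit for snorkeling, so there is no such advantage to give up.

Go ahead with ordinary seining. Haul through the available habitats with the lead line on the bed, keep effort consistent among reaches, and identify the catch in hand on each of your three visits.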